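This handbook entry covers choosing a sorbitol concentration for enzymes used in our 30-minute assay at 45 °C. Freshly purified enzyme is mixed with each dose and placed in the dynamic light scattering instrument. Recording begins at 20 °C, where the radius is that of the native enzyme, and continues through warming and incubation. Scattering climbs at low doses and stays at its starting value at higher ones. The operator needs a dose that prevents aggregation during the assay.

Flat traces mislead when aggregates form before recording, as during freezing, and then stop growing. Here recording starts with native protein and covers the entire stress, so the usual reading applies.

1. Subtract matching buffer blanks, because sorbitol contributes some signal.
2. Compare each trace with its own starting value, because newly formed large aggregates would raise it sharply.
3. Choose the lowest dose that holds intensity and radius at baseline for 30 minutes, since this covers the assay. Correct radii for viscosity, which changes with sorbitol and temperature.
4. Repeat that dose with fresh enzyme to confirm reproducibility.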